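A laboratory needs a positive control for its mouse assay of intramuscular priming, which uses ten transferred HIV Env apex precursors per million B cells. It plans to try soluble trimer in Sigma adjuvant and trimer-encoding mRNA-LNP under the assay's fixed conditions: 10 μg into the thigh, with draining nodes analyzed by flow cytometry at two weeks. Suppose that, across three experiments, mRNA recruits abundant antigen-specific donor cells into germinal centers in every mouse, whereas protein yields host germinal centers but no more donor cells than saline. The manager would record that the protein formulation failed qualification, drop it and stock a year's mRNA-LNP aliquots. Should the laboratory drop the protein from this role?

A positive control has to recruit these donor cells reliably under the assay's own conditions, so I would first ask whether the protein's failure could be a technical accident. Poor transfer or faulty donor staining is unlikely, because the mRNA groups show abundant donor cells in the same experiments. Missed injections or sampling the wrong nodes fit poorly with the host germinal centers in the protein groups. Three concordant experiments make chance a small concern.

The two arms do differ in more than platform. Ten micrograms of RNA is not the same antigen dose as ten micrograms of protein, the LNP has its own adjuvant activity, and antigen persistence differs. If the encoded trimer is membrane anchored, it also gains avidity. The protein might well recruit these cells with another route, dose, time point or precursor frequency, and this preparation might even present the apex poorly. Those possibilities would matter if the manager were claiming that soluble trimer cannot prime apex precursors. But the record says only that this formulation failed qualification, and rescuing it under different conditions would not qualify it for a fixed assay.

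Could the mRNA be a misleading positive? LNP inflammation alone is unlikely to put abundant rare, antigen-specific donor cells into germinal centers in every mouse. That is the very event the assay is meant to detect. A year's supply raises the ordinary matter of storage, which single-use aliquots kept under validated frozen conditions should address.

Yes, I am confident that the laboratory should drop the protein from this role. Record that it failed under the specified conditions and stock the mRNA-LNP as planned.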